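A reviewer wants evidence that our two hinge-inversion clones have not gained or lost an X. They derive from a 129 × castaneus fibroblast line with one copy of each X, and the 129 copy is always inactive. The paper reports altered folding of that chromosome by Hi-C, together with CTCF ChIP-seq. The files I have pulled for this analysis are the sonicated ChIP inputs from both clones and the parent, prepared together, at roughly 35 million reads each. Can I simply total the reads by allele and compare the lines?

Yes, ordinary allelic coverage will do the job. The time to avoid it is when the reads are Hi-C pairs. There, contacts within a chromosome can exaggerate the amount of inactive X, and a folding mutant may exaggerate it more than its parent does, so only interchromosomal pairs should be counted. You are counting ChIP input, which has undergone neither proximity ligation nor antibody selection. It contains no captured contacts to filter out.

Start by mapping the three inputs with one allele-aware pipeline. Discard duplicates and alignments with mapping quality below 30. Label each informative fragment as 129 or castaneus, and total the labels for every chromosome.

Next, look through the 129/castaneus ratios of the autosomes in each line. Set aside any that clearly stand apart, since even the parent may carry an autosomal gain or loss. Sum the 129 counts over the rest and divide by the corresponding castaneus sum. This baseline captures the general mapping preference for one strain.

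Then divide the 129/castaneus ratio on X by that baseline to obtain the abundance of the inactive X relative to the active X. Divide each clone's figure by the parent's as you normally would, and show both versions.

For the reviewer, plot the X beside the individual autosomes, all normalized alike. An X lying within their scatter around 1 supports equal abundance. A value near 2 indicates a second inactive X, one near 0.5 a second active X, and one near 0 loss of the inactive X. Values in between suggest a mixed culture and deserve a chromosome count.

Finally, word your reply as a statement about relative abundance, because doubling both homologs would leave the ratio unchanged. Add X-paint FISH if the reviewer wants copies per cell, and Xist RNA FISH if continued inactivation is in question.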